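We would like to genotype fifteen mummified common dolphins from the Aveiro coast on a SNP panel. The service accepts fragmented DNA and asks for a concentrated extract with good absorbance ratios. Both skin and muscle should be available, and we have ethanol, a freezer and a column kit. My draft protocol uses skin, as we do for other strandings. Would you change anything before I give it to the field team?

I would keep your choice of tissue. Skin can be a costly choice when a mummified dolphin's DNA has to clear a fragment-length threshold. For that purpose frozen muscle is the better bet, subject to an in-house comparison, since findings vary from lab to lab.

Your service accepts fragmented DNA and judges concentration and purity. Skin gives the highest yield and the most consistent purity, whereas muscle extracts can be so dilute that they are barely detectable. Switching would put the two things you need at risk for length that the panel does not require.

Have the team collect enough skin for a repeat extraction and store it in 96% ethanol. At the bench, break it up well and allow an overnight digestion before loading the columns. Measure concentration and absorbance ratios against the service's limits. The ratios become unreliable below roughly 20 ng/µL, so concentrate or repeat any extract that weak before judging its purity. Issue the protocol with skin as the sample.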